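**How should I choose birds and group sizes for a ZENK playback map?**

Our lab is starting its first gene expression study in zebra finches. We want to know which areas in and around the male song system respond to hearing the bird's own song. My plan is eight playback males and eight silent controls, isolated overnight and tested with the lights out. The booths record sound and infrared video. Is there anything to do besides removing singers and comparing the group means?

**Best answer**

Yes. Make measured stillness your inclusion rule, and size the study around it. Song can make half or more of your birds hop in total darkness. Hopping induces ZENK around the song nuclei, so your comparison could color those areas as auditory even with every singer removed.

1. Film a pilot and estimate p, the fraction remaining awake, silent and still. Test about 8/p listeners, which means sixteen if half qualify. Evidence for the typical loss is slim, so trust your pilot.
2. Have a blinded scorer count hops, steps and wing movements in both groups, covering the session and the hour before. Controls matter too, because their own movement noise activates auditory areas and can shrink real differences.
3. Derive a cutoff from resting controls before viewing sections, as no validated one exists. Use it for both groups, and admit only awake, nonsinging birds below it to the primary comparison. Report exclusions, because calm birds may be less responsive.
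4. Process movers as their own group, ideally alongside birds that move without playback.
5. Measure song nuclei, auditory borders such as the HVC shelf and RA cup, and adjacent movement areas separately in serial sections. They can be only tens of micrometers apart.
6. Plot expression against movement for each region. Since expression can saturate, try log(expression) = a + b × log(1 + movements) + c × playback, coding playback as 0 or 1. This separates the effects only if the groups overlap in movement.
7. Inspect cerebellar lobule VI and the anterior striatum. If either is induced in a supposedly still bird, rewatch its video.

Call a region hearing-responsive when still listeners exceed still controls. Signal confined to movers could reflect motor commands or bodily feedback. Avoid simply masking out movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium also respond to hearing.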